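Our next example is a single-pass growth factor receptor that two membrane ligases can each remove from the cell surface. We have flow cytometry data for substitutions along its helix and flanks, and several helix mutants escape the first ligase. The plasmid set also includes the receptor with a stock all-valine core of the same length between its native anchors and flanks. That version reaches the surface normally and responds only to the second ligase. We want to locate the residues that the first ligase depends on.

Can we treat the escaping mutants as pointers to those residues? That reasoning goes wrong when a ligase would be content with a featureless helix, because the mutants are then probably just getting in its way. But look at the stock construct. It has a featureless helix, it arrives at the surface, and the second ligase shows that it can be downregulated. The first ligase still leaves it alone. We therefore have good reason to think the native sequence matters, and we can map it in the usual way.

Begin by confirming that each mutant has roughly normal surface expression without ligase. Then take three geometric means of staining: P with ligase, M without it, and B from cells lacking the receptor. Calculate susceptibility as 1 − (log P − log B)/(log M − log B). Zero means no removal, and one means removal down to background. Use wild type and a resistant tail truncation as your reference points.

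Next, go through the helix position by position, relying on the nonpolar and weakly polar substitutions. A good candidate is a position where nearly all of them impair downregulation. Look for further effects three, four and seven residues away, since those positions share a face of the helix. Give little weight to an isolated hit that appears with only one replacement. Examine several residues on either side of the membrane too, because dependence can extend beyond the helix.

Finally, put your candidates back into the valine construct, singly and together, and score them again. Run enough replicates to see a modest gain, since one important residue may restore only a small fraction of the response.

You can then report the supported positions as determinants of downregulation by this ligase. Whether they physically touch it is a question for a different kind of experiment.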